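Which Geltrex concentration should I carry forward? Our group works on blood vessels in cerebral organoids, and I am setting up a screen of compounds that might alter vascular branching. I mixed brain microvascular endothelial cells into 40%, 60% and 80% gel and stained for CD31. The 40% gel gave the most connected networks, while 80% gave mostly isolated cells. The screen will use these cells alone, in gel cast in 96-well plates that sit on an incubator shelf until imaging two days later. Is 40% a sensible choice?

Yes, use 40%. Your pilot measured the same thing that your screen will measure.

A plate result can mislead when the gel is going to form a free-floating droplet around an organoid and be shaken for weeks. That droplet is a temporary carrier, which delivers endothelial cells to the tissue as it degrades, so poor branching in the gel itself does not rule out a concentration. It also has to survive handling. In that setting you would start at 80%, because even 60% droplets break easily.

Your cells, however, stay alone in a supported, stationary gel until you image them. They have no tissue surface to reach, and the gel is never collected or shaken. Using 80% would only suppress the branching you want to score.

Mix two volumes of Geltrex with three volumes of cold cell suspension on ice, keeping the pilot's final cell density, and let it set at 37°C. Use one gel lot throughout and put vehicle controls on every plate. Compare CD31 coverage, junction density and free ends against those controls.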